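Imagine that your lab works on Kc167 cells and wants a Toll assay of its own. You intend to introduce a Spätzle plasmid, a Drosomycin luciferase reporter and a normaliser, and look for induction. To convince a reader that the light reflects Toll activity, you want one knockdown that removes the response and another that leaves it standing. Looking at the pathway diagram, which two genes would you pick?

The light comes from a promoter that sums up everything acting on it, whichever side of our diagram a protein sits on. Many of you will have picked MyD88 and Relish. But S2 cells, from one stock at any rate, give a weaker Spätzle-induced signal after either knockdown, while Imd knockdown changes nothing. Your pair would make that working assay look broken.

Laboratories do not all find this, and for Kc167 it is a reason to test. So take four dsRNAs, against GFP, MyD88, Imd and Relish, in triplicate with and without Spätzle. You want induction with GFP, a block with MyD88 and no change with Imd. Next, how do you know that a harmless dsRNA is doing anything? Omit Spätzle, stimulate an Attacin A reporter for 4 h with heat-killed E. coli, and require both Imd and Relish dsRNAs to suppress it. Relish earns a place as a negative control only if it then matches GFP for normalised Spätzle-induced signal. For your new assay, start with MyD88 and Imd.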